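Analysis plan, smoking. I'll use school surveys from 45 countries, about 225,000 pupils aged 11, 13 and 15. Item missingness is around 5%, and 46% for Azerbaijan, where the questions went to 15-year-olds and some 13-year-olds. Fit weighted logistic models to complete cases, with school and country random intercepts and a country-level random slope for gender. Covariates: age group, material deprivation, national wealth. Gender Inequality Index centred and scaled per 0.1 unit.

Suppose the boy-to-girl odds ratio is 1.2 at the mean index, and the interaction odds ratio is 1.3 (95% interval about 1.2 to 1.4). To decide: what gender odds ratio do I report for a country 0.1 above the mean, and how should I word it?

The index is centred and scaled per 0.1, so a country 0.1 above the mean is one unit up. The terms add on the log-odds scale, so the odds ratios multiply: 1.2 × 1.3 = 1.56.

Could Azerbaijan distort that? Its missingness largely reflects which ages were asked, which applies to boys and girls alike, and age group is in the model. Its gender gap could still differ somewhat because its respondents are older. However, it is one country in 45, and the random gender slope limits any one country's pull. As a rough check, if it lay two standard deviations out on the index (taking one as about 0.1) and its log odds ratio were off by 0.3, the interaction would shift by about 2 × 0.3/45, or 0.013, against an estimate of 0.26. That is too little to matter, so it stays in.

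I'll obtain the interval for 1.56 from the linear combination of the two coefficients, including their covariance. The interval of 1.2 to 1.4 belongs to the interaction alone.

I'll report about 1.6, worded as follows: "In a typical country with a Gender Inequality Index 0.1 above the mean, boys had an estimated 1.56 times the odds of smoking of girls, compared with 1.2 times at the mean, adjusting for age, material deprivation and national wealth."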